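Measuring platelet shape is supposed to reveal whether the cells contract properly. I read today that they can lose half their pulling force and still look ordinary, probably because a little myosin motor activity builds a normal outline.

Campylobacter bacteria with partly faulty flagella can likewise clump and settle as well as their parent. Detergent reveals a lag, possibly by weakening adhesion, but waiting too long erases it. Both endpoints are reachable with damaged equipment.

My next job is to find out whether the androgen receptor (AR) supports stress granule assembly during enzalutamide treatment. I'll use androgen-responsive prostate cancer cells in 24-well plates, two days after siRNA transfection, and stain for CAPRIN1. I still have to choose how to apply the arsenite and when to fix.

A granule-positive cell is my spread platelet or cleared tube, and AR is my weakened motor. Heavy arsenite probably makes its help unnecessary, and a long wait lets stragglers finish. Either would have me dismiss AR wrongly.

The fix is particular to these cells: 10 µM enzalutamide for 24 hours makes them respond to about 20 µM arsenite, though neither treatment works alone. I'll titrate from 0 to 100 µM, with and without the drug, and use the lowest dose that requires it. Above 100 µM the knockdown effect is gone.

Then I'll compare knockdown with control at 30, 60 and 75 minutes. I expect a deficit at the first two that fades by the last, which I'll record as a delay.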